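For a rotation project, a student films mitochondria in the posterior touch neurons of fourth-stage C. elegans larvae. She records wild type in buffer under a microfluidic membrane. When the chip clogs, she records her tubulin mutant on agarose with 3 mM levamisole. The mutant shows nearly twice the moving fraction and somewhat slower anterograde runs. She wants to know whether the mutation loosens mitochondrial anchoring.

**1. Why can she not yet credit the mutation?**

Levamisole alone can roughly double the moving fraction and cut anterograde speed by about a quarter. A mutant with normal transport could give her entire result.

**2. How can she separate the drug from the mount?**

She should image about 15 stage-matched wild-type worms in each of three conditions: membrane, levamisole, and both. Pressure, region, duration, and movement threshold stay fixed. She then compares each worm's movers divided by its total, using analysis of variance with corrected pairwise tests, and examines speed separately. If the combination looks like levamisole alone, the drug is the cause. If it looks like the membrane alone, she should suspect mounting. The expected sizes rest on thin evidence, so this also checks them in her hands.

**3. What would answer her original question?**

She must record both genotypes under identical restraint, ideally without drugs. Failing that, both need the same levamisole dose and exposure time, with the untreated movies left out of the comparison.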